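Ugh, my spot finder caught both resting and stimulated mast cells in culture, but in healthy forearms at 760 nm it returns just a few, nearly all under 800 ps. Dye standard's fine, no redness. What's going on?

My bet is that your finder is missing the dim, long-lifetime mast cells. In unsensitized culture, resting cells with long lifetimes are the brighter ones, but in living dermis at 760 nm the order reverses, and they give only a third to half the signal of short-lifetime cells. The same threshold then favors cells under 800 ps, so I wouldn't read this as activation.

Overlay the detections on a few stacks and check these in order:

- Faint, granular cells about 10 µm across that went unmarked, often in gaps in the collagen SHG, mean the threshold is too strict. Set it for these cells, use local contrast, and rescale the spot size to your in vivo pixels.
- Hits near the junction, especially with a dominant component well below 200 ps, suggest basal keratinocytes or melanophages. Search only below the junction and flag pigmented cells separately.
- Hits inside capillaries or along fibers suggest blood or SHG leakage. Mask the vessels and confirm that your filter blocks 380 nm, which a dye standard won't test.

The quickest decider is to rescan a few fields with about three times the exposure at the same power, then outline 20 to 30 cells by hand with lifetimes hidden. If longer lifetimes reappear, measure the brightness gap on your own instrument, retune the finder on those outlines and test it on fresh stacks. If convincing cells still read short, check photon counts and the fit, then image an untouched site after 15 minutes of rest.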